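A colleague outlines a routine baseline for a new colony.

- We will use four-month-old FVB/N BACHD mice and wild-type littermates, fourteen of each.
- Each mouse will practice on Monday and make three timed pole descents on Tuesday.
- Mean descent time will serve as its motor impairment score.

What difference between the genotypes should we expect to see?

Be ready for the mutants to come down first. Between 2 and 12 months, these mice can descend faster than littermates despite falling earlier from the rotarod, so your score could rank them as the healthier group. Findings vary from lab to lab, which makes it necessary to establish the direction at this age on your pole. Film the descents, score pauses, slips, slides and falls blind, add rotarod testing, and compare genotypes two-sided. If faster descents come with more errors or earlier rotarod falls, drop time as your stand-alone impairment score.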